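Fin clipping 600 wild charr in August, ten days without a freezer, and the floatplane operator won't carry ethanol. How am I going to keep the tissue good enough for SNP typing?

Dry the clips on filter paper. Fin dried quickly and kept dry gives good SNP typing DNA for months at ambient temperature, and there is no liquid to fly.

Take about 5 by 5 mm of thin rayed fin, which dries faster than adipose. Blot off the slime, lay it flat in a fold of chromatography paper, and put it in a coin envelope numbered in pencil. Wipe and rinse the scissors between fish. Air the envelopes under cover, out of the sun, then pack them loosely that evening in airtight boxes with indicating silica gel. Take 2 to 3 kg, keeping half sealed for replacements. Damp is the main threat, so in wet weather put clips straight onto silica and check it daily. They should be stiff within a day or two.

If you expect constant rain, use screw cap tubes prefilled with 1 mL of DESS (20% DMSO and 0.25 M EDTA at pH 8, saturated with salt), with at least five volumes per volume of tissue. Clear it with the operator first. RNAlater also works if kept cool, but costs more.

Before leaving, ask the genotyping lab which format it prefers, and have it extract a few trial clips stored for ten days. Back home, keep the envelopes sealed over fresh silica.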